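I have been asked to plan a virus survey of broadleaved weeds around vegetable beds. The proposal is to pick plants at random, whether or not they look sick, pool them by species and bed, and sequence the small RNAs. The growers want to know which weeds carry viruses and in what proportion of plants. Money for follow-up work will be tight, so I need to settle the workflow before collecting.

My worry is the libraries that come back empty. In grass weeds, deep pooled sequencing can miss more than half of what RT-PCR detects, even when most plants in the pool are positive. Some infected plants probably yield too few viral small RNAs to register. With dicots, many of them symptom-free, I should anticipate the same gap and check for it before buying hundreds of individual assays.

So I will extract plant by plant, pool aliquots, and freeze the remaining tissue and RNA.

Next comes one candidate list drawn from all the libraries. A workable convention is any two of these: at least one contig, over 200 reads per million, and over 60% genome coverage. For reads per million I divide mapped reads, keeping duplicates and allowing one mismatch, by total sequenced reads, then multiply by a million. Viruses meeting just one criterion get tested too.

The step to protect in the budget is RT-PCR of every pool for every candidate, above all the sequencing-negative ones. That is my check on whether these weeds behave like grasses. I will not borrow a detection limit from my best library, given that comparable grass pools can differ a thousandfold in viral reads.

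Each run needs a positive control and an extraction blank. I will sequence the products, because host sequence can give a convincing band. Surprising positives mean fresh extractions, and a band that will not repeat may be contamination. Finding an insect-associated virus would not show that it replicates in the weed.

For positive pools, I will test every plant and report positives over number tested, with a binomial interval. Double negatives become "not detected by either method". Any sequencing-negative pool left unscreened gets "number infected undetermined".

I will budget for screening all the pools first, and pay for individual tests only where that screen is positive.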